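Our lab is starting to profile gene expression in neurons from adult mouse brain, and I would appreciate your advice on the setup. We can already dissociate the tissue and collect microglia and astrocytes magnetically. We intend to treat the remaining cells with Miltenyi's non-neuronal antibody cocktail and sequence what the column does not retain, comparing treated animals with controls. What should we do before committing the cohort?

Set aside a few animals to learn your own purity and yield, since neither transfers reliably between laboratories.

1. Check cell identity, which matters most. Purity may exceed 90%, but the column also passes any endothelial cells or oligodendrocytes that the cocktail labels weakly. They dilute neuronal RNA and can create false treatment effects. Measure Cldn5, Pecam1 and Olig2 relative to Map2 by RT-qPCR.
2. Remove what you find. For endothelium, include about 10 µL of CD31 MicroBeads when you add the anti-biotin beads. For oligodendrocytes, try anti-O4 depletion upstream of the cocktail.
3. Confirm the improvement, because evidence for these additions is limited. Compare markers and neuronal recovery in matched halves of a suspension, with and without the extra beads.
4. Match the libraries to your yield. You might recover only twenty or thirty thousand cells, or many hundreds of thousands. If RNA is under roughly 100 ng, prepare every sample by the same low-input method.

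If you need neuronal subtypes in representative proportions, consider sorting nuclei instead.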